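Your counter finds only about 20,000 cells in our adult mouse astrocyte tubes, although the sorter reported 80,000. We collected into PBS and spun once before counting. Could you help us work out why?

My best bet is that the cells were lost during collection and spinning. Adult astrocytes are fragile after sorting, stick to plastic in protein-free PBS, and form an almost invisible pellet that is easily aspirated. Some shortfall is normal, but 25% recovery should be improvable. Precoat low-bind tubes with 1 to 2% BSA and collect into about 300 µL of cold buffer containing 0.5 to 1% BSA. Spin at 300 to 400 g for 10 minutes at 4 °C, ideally in a swinging bucket, and leave about 50 µL behind.

The counter could also be underreading. In 1 mL, 80,000 cells is near the lower limit of many automated counters, and small astrocytes can fall below the size threshold. Check the volume and dilution factor, then count a concentrated sample on a haemocytometer with a fluorescent nuclear stain.

The other likely contributor is that the sorter counts events, and myelin and astrocyte fragments can pass as cells. They lack nuclei, so they also look alive by DAPI exclusion. Better debris removal and a gate on a permeant DNA dye such as DRAQ5 address this. If you sort on ACSA-2, collect only the bright population, since the intermediate one includes debris and can add neuronal and endothelial RNA. Ask the core to confirm the drop delay and side stream aim too, and that 80,000 was the number actually sorted. A 100 µm nozzle at about 20 psi will limit damage.

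To separate these, sort equal numbers into plain PBS and a coated tube with BSA. Measure each before and after spinning, using counting beads and the DNA dye on a cytometer, and keep the supernatants. Better recovery with BSA implicates the collection conditions, while a drop after spinning implicates pelleting. Low counts in both beforehand point to fragments or sort setup, and good bead-based counts with low counter readings point to the counter.

If the cells are for RNA, you can avoid the spin altogether by sorting straight into lysis buffer, keeping within the kit's permitted sample volume.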